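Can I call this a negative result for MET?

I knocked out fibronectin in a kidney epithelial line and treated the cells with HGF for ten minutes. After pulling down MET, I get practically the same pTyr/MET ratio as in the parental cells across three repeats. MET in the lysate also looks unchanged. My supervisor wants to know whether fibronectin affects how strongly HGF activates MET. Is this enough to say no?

Best answer: So far you can say that net phosphorylation is similar. HGF binds MET at the plasma membrane, whereas your pull-down also collects internal MET. Deleting a matrix protein can shift that balance, masking an opposite change in activation.

Next time, seed extra dishes of both lines and keep HGF off them, because it triggers MET uptake. Biotinylate the intact cells with a reagent that cannot cross membranes, quench, lyse and pull down with streptavidin. Include a no-biotin sample and probe for a cytosolic protein. Both should be blank in the eluate.

Divide eluted MET by eluted transferrin receptor, provided that control holds steady, and call this S. Call your vehicle-subtracted pTyr/MET R. Set parental values to one within each repeat, calculate R/S, and only then average. If total MET moves, multiply by its relative level too.

Show your supervisor R, S and R/S side by side. Treat the last as an index, with only thin support from another receptor. Your S will tell you whether MET shifts at all, and restoring fibronectin will test the cause.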